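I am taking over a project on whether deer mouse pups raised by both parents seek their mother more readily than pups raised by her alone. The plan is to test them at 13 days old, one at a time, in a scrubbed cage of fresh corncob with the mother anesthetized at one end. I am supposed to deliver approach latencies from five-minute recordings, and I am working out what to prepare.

A latency comes from a pup getting moving and then crossing to its mother. One that stays frozen gives me the same timeout as one that walks away, so the number alone can't tell me about attachment.

That matters because most 13-day-old C57BL/6J pups freeze on all-clean bedding, going by bench experience. The cause is unknown. With soiled home bedding mixed in, roughly nine in ten normally reared ones approach, though that isn't a controlled demonstration of benefit. Deer mice are another species, so I need to check.

I'll save bedding from each home cage, matching the spot and days since changing, and mix 30 cc with 100 cc of clean corncob. In a single session, I'll randomize control littermates from several litters between that and plain corncob, with the mother present. Each gets five minutes on a freshly laid floor, with immobility scored apart from approach.

Good approach on both would let me skip the mixture, while freezing on both would send me back to the bedding before trying longer trials. I'll book this check first and adopt the mixture if it cuts freezing.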